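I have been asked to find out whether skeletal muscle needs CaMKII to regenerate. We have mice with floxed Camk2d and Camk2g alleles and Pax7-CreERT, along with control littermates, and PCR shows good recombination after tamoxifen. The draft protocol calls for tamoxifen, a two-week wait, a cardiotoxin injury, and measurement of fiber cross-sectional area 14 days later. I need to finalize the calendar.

What will these cells contain on the day of injury? The PCR only tells me about DNA. CaMKII protein can last at least three months in quiescent satellite cells, and the existing fibers still have intact genes. Repair would begin with protein present, pushing my answer toward no effect, and a longer wait would not reliably help. I need one round of regeneration to dilute the protein by division and rebuild the fibers with knockout nuclei. Then I can measure a second round.

Every genotype, including Cre-only controls, gets this calendar:

1. I give tamoxifen for six consecutive days, then weekly until week 8. That schedule was established from four weeks of age, so older mice need a pilot.
2. I inject cardiotoxin at week 8 and allow eight weeks of repair.
3. At week 16, I isolate myoblasts from the injured muscles of a separate cohort and blot for CaMKII against controls. If a band remains, I stop and look for unrecombined cells or fibroblasts.
4. I differentiate some of those cells and count nuclei per myotube, since a fusion index can hide a shortage of large myotubes. I also record fiber size and Pax7-positive cell numbers in week 16 muscle to catch leftover deficits.
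5. With protein loss confirmed, I reinjure the same muscle in the remaining mice and measure fiber area across whole sections 14 days later.

I should plan for fibers only about 10 to 15% smaller, so I will start with six to eight mice per group, plus the week 16 animals. Both fibers and stem cells will carry the deletion, so I cannot call a deficit stem-cell-specific.

The evidence for persistence is preliminary, and this schedule has not been directly compared with a single injury or shorter gaps. Blotting freshly isolated satellite cells after tamoxifen would show how much protein lingers in our mice.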